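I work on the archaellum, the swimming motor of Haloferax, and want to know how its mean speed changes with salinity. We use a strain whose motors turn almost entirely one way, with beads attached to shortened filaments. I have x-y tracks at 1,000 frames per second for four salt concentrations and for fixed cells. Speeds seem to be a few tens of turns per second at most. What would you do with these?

Select and measure motors spectrally, because keeping only visible rings can favor slow rotors, while angle tracking loses turns in blobs. For every single bead, compute the two-sided power spectrum of x + iy, giving forward power F and reverse power R. Above drift frequencies, calculate sum(F − R)/sum(F + R). Start by requiring 0.15 overall and 0.2 while spinning, tightening until almost no fixed cells pass. Fit a Gaussian to F − R during sustained spinning, require it to cover at least 80% of the area, and average the fitted centers at each salinity.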